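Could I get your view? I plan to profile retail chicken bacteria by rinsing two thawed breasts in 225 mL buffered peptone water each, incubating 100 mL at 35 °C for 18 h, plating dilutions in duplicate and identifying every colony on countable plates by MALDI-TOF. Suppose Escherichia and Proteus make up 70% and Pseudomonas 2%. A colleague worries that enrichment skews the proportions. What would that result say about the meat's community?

Let's start with what we are counting. MALDI-TOF names a colony, and each colony comes from a cell that was in the broth after 18 hours and could grow on our agar. Its share therefore reflects both its starting abundance and how well its ancestors grew at 35 °C. Could growth alone produce our result?

Chilled chicken commonly carries cold-adapted organisms such as Pseudomonas, Brochothrix and Carnobacterium. Many meat pseudomonads grow poorly or not at all at 35 °C, and a dense broth soon runs short of the oxygen they need. Escherichia and Proteus thrive at that temperature, with or without oxygen. As a rough estimate, doubling every 30 to 40 minutes takes them from 100 cells per mL to 100 million in 10 to 13 hours, leaving time for recovery from freezing. Just ten extra doublings give a thousandfold advantage, and the gap here could easily be larger.

Now suppose these two genera were never dominant, and the meat carried 0.1% of them and 80% Pseudomonas. We could still see much the same plates. Identifying every colony would describe that altered mixture accurately, but could not recover the starting proportions, because we know neither each organism's lag nor its growth before the broth saturated.

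So your colleague is right. The result would show that viable Escherichia and Proteus were recovered from these samples and made up 70% of colonies after enrichment. It would not show that they dominate the meat, or that Pseudomonas is rare there. To profile the culturable community, we should plate the fresh rinse directly on nonselective agar, incubating at about 25 °C for three days, with a parallel set at about 7 °C for ten days. We can keep the enrichment for detecting rare organisms, reported only as detected or not detected.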